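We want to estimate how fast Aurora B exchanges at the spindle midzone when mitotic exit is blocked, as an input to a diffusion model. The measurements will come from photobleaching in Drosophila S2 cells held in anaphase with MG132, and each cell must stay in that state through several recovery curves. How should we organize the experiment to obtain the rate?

The rate requires arrested cells, and arrest depends on lead time, which is anaphase onset minus dosing time. At zero lead, S2 cells at 25°C exit despite 20 µM MG132, so your curves would describe exiting cells. At leads of 30–60 minutes, anaphase lasts hours. It follows that dosing must come first and selection second. Start by marking many metaphase cells in drug-free medium, image one 5-minute round, and add that dose, accepting losses to metaphase arrest. Confirm the window in a vehicle-controlled pilot, then bleach cells from it while their chromatids remain separated and condensed.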